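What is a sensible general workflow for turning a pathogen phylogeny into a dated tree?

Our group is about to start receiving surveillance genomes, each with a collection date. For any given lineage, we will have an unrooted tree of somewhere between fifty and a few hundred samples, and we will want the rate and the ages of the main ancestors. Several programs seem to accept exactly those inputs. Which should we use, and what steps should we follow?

Since your roots are unknown, use BactDating, treedater or LSD, and let the program locate the root.

The familiar alternatives, TreeTime and rtt plus node.dating, locate it by root-to-tip regression and can get it wrong. That makes them fail diagnostics roughly 20-40% of the time on simulated strict-clock trees from constant-size populations, against about 5% or less for the first three. Real data may give other rates, but the danger is that you blame a correct clock.

Whichever program you use, follow it with posterior predictive and residual checks in DiagnoDating. Feed the residual test posterior or pseudo-posterior trees, because it can wrongly reject point estimates.

If someone hands you a regression-rooted analysis, repeat it with identical settings and a fixed root from an outgroup or one of the recommended packages. Compare roots, diagnostics and important dates. When only the original fails, rooting is the likely culprit. When both fail, keep the root in question and examine the clock, recombination, population structure and temporal signal too.

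Whenever you do know a root, supply it and keep whichever tool you prefer.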